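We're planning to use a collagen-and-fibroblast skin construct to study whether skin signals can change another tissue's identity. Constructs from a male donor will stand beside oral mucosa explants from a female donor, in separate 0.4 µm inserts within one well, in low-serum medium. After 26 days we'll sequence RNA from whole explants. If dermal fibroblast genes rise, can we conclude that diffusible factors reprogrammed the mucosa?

Your evidence would be that a sample comes to resemble its longtime neighbor. Whenever the neighbor's cells are motile, simple mixing can produce that resemblance too. Dermal fibroblasts on the mucosa would contribute exactly those transcripts, and you could report reprogramming without one oral cell having changed.

Standing inserts don't assure separation over that period. Fibroblasts from collagen constructs can cover a specimen in the next insert by about day 21. This rests on limited microscopy, with no known route and inconsistent results between labs, so look for it in your own material.

Fortunately, your donors differ in sex. Image the explants before lifting them, keep their surface layers, and test DNA from each lysate for a Y marker, with construct and unexposed mucosa as controls. Claim a diffusible effect only if the shift holds in explants without male cells, ideally backed by the same shift with filtered conditioned medium.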